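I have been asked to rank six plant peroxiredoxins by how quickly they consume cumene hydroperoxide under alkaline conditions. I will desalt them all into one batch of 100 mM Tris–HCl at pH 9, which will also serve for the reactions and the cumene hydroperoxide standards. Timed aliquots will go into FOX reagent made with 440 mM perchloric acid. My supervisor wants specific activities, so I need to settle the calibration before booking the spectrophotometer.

Alkaline Tris makes me stop and think. The color that FOX gives for a fixed amount of hydroperoxide changes with the sample's buffer and pH, and plenty of acid does not prevent that. With this reagent, cumene hydroperoxide reads roughly twice as high in pH 10 Tris as in pH 8 Tris. If each enzyme were running at a different pH, I would have to check a known concentration in each condition and recalibrate wherever the responses disagreed.

But all six enzymes and my standards will be in the same batch at pH 9, and I am measuring the same hydroperoxide throughout. Whatever that buffer does to the color is already built into my standard curve. It cannot favor one enzyme over another or inflate the calculated concentrations.

So I will make one standard series, subtract the buffer blank and keep my readings in the linear region. I will convert all six time courses with that curve, divide the initial consumption rates by the amount of protein, and rank the results.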